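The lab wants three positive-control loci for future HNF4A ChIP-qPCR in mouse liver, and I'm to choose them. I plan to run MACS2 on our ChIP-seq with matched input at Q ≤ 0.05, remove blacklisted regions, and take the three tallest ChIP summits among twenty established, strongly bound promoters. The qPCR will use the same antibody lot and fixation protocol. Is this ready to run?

Ordinarily I'd wonder whether the sites will carry over between assays, but the antibody and fixation are unchanged. I am also letting an outside reference set the detection limit, and if that reference is too low, faint fluctuations get counted. An input can enlarge a MACS2 peak list severalfold, probably in just that way, and mine might.

For this to mislead me, though, my answer would have to depend on marginal calls, as a peak total or a target gene list does. I'm choosing the tallest summits at promoters already known to be strongly bound. Their heights come from the ChIP reads, and thousands of low bumps elsewhere couldn't reorder them or displace the winners.

A second run without input would tell me nothing that I need. I'll call the peaks with input as planned, and design primers around the top three summits.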